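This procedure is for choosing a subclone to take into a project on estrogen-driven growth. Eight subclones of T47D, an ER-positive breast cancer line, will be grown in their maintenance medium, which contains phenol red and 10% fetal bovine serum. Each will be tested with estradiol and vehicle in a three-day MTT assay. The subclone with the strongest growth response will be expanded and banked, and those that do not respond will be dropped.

The customary screen gives one dose and reads the plate three days later, which risks discarding responsive subclones. In unchanged medium, these cells release something that increases baseline growth and reduces the added effect of estradiol. A flat result therefore shows neither that a subclone has lost its response nor that serum estrogen has saturated it.

1. Seed each subclone at about 10,000 cells/mL in 12-well plates, in RPMI 1640 with phenol red and 10% FBS. Include replicates and wells for counting. Low density helps, although alone it can leave a slight, fading response.

2. After one day, remove all the medium and add fresh medium with about 1.1 nM estradiol or matched vehicle. This starts every subclone without its overnight secretions.

3. Completely replace both medium and treatment on each of the next two days. This step matters most, because it removes the released material. Adding more estradiol to the old medium does not help.

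4. Give each subclone its own vehicle wells, changed at the same times. Replacement slows control growth, so controls on another schedule distort the comparison.

5. Read MTT three days after the first treatment, and count cells in the parallel wells. MTT measures metabolism, and the choice must rest on growth.

6. Divide each subclone's estradiol value by its own vehicle value. Do not mix in scores from single-dose screens, because the gain from replacement differs among subclones.

7. Before dropping a subclone that stays flat, count it after three days of vehicle or estradiol in unchanged medium, daily replaced medium, and phenol red-free medium with stripped serum. Background estrogen may still contribute, so a response in stripped serum alone means it should be assayed there. If nothing works, check ER status and the estradiol stock.

8. Bank the subclone with the largest count-confirmed ratio under daily replacement, and record that schedule for the project's growth assays.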